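You might decide that the Rpt2 tail does nothing to hold the yeast proteasome together, since this protein complex withstands losing the tail's final residue. Delete all three docking residues, though, and a contribution appears. The stump may have been making contact all along.

Likewise, a fly reporter meant to light up only in chosen neurons can put stray green spots in the brain, perhaps because it needs no activator there. What we call disabled or off may still be working.

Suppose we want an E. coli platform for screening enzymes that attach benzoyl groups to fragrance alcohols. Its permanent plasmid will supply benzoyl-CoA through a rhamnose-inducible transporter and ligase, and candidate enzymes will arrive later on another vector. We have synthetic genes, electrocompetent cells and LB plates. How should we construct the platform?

Until the candidates arrive, we are trusting an off switch to restrain an unfinished pathway, and whatever escapes will pile up. Background expression is our stump, or our stray green. Fed by benzoate-like traces in LB, it probably strands the cell's CoA as thioester, leaving us mostly broken clones.

Neither comparison supplies the remedy, which is particular to this chemistry. The pair alone can defeat cloning, but adding a thioester consumer can make it possible. Clone biphenyl synthase into the permanent plasmid first, then add transporter and ligase. Slow consumption may be enough, and should compete less with your candidates. Before screening, verify that the platform still imports and activates benzoate.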